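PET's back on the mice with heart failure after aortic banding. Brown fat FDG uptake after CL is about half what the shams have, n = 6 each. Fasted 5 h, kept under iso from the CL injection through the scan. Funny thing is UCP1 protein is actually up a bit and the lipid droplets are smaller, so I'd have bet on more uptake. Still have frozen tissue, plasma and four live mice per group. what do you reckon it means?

My bet is chronic sympathetic drive from the heart failure, which would raise UCP1 and shrink droplets while desensitizing the β3 response. Next is poor tracer delivery, since failing hearts tolerate iso badly. Insulin resistance or a smaller CL-induced insulin surge could also lower FDG uptake with thermogenesis intact.

First check blood pool and muscle activity in the scans for a general delivery problem. Then measure awake oxygen consumption at 30 °C in the remaining mice, after saline and CL (1 mg/kg) on separate days. A normal rise points to anesthesia or glucose handling. If it's blunted, test CL against forskolin on fresh explant lipolysis: a selective CL deficit suggests desensitization, while normal responses favor perfusion.

Run Adrb3, phospho-HSL and GLUT4 on the frozen tissue, and glucose, insulin and fatty acids on the plasma.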